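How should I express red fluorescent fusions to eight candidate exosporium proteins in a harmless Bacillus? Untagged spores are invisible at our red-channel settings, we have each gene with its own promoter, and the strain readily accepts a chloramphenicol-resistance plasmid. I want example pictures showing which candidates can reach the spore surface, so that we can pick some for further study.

**Best answer:** Autofluorescence is the usual worry, but your untagged spores are invisible in that channel.

The tempting route confirms strains by resistance, which comes several steps short of a glowing spore. Early signs inflate success when they are counted in place of the finished product, as when stem-cell cultures rich in pancreatic progenitor markers yield few insulin-making cells. Likewise, plasmid fusions can leave many spores dark despite over 99% marker retention, so people who need proportions integrate a single copy.

You, however, want example pictures. You will see the fluorescence directly, and dark neighbors take nothing from a spore with a clear outline. Plasmids work well for such qualitative screens. Clone each fusion into yours with its native promoter and ribosome binding site, select, sporulate, and photograph the labeled spores.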